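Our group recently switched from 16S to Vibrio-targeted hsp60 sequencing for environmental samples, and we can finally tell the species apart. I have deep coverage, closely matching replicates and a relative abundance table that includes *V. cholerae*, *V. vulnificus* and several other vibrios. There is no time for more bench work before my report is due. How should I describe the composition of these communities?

Present the values as read shares and tell readers which way they probably err. You could write: "The shares of *V. cholerae* and *V. vulnificus* likely exceed their shares of cells. Where either contributes a fifth to a quarter of reads, the excess may be twofold or slightly more."

Explain that both species have two hsp60 copies, one per chromosome, and that primer affinity is another possible contributor. Leave the numbers unhalved, since copy number is an incomplete explanation and inflation eases as readily amplified species take over. Your coverage and replicates cannot expose a distortion common to every library.

Add that this expectation comes from limited laboratory evidence and could change, or reverse, with other primers, strains or conditions.

When bench time returns, put even and uneven blends of counted cells through your entire procedure, extraction included. Use the even blend to find e, each species' read share divided by its cell share. Divide sample read shares by their respective e values and rescale them to total 100%. Adopt those estimates once the same calculation reproduces the uneven blends.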